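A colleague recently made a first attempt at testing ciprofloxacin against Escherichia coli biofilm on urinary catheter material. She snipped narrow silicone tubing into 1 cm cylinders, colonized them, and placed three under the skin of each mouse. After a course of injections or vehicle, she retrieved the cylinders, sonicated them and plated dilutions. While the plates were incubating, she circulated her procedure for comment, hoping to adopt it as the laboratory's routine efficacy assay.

The main weakness is that the cylinders went in whole. Nothing flushes a subcutaneous implant, so ingrowing tissue and immune cells can seal bacteria inside, where drug delivery is probably poor. Her sonicate pools these bacteria with those from the exposed outer wall. Similar counts in the two groups would thus leave her unable to distinguish an inactive drug from one that never arrived.

For the next run, she should divide each cylinder down its long axis and only then colonize it. Every half should sit with its concave face downward, touching the tissue beneath and clear of its neighbors. She should check this before wound closure and note position and plugging at retrieval. The effect is then the vehicle mean minus the ciprofloxacin mean, calculated from per-mouse averages of log10 CFU.

Ciprofloxacin may enter whole cylinders adequately, and there is little evidence to settle that for this system. Running both shapes, each with drug and vehicle, would tell her. Until then, she should not describe a weak response as tolerance.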